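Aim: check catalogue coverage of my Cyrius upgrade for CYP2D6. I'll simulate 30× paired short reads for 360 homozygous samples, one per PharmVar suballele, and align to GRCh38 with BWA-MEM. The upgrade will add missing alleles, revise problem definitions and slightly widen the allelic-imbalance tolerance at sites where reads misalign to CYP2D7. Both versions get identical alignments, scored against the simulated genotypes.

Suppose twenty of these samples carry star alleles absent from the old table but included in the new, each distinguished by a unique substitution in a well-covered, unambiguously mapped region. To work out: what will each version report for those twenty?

Cyrius genotypes a predefined list of sites and matches the variants it finds against its star-allele table. A substitution missing from that list is effectively invisible, however well the reads support it. In your twenty samples, roughly thirty reads should cover each distinguishing site and nearly all will carry the substitution, so the upgrade has ample evidence while the old version sees only the variants it already knows.

One concern is that revised definitions and a wider imbalance tolerance could introduce wrong or missing calls. To spoil these twenty, the changes would have to disrupt calls elsewhere on their haplotypes, since the distinguishing sites map unambiguously. That is unlikely with a slight relaxation and homozygous samples at 30×. Heterozygous or low-depth real genomes have narrower margins and would need separate validation, but that does not affect this catalogue check.

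Expect the upgrade to report the correct homozygous star-allele genotype for all twenty, and the old version to get none right. The old version will generally report the known allele that matches the remaining variants, such as `*1/*1` when the new substitution is the only defining change, or `*2/*2` when it sits on that background. Those miscalls can pass its filters without any warning. It should give a no-call only where the remaining recognised variants fit no combination in its table, so tally miscalls and no-calls separately. The improvement on these samples will reflect the expanded catalogue.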